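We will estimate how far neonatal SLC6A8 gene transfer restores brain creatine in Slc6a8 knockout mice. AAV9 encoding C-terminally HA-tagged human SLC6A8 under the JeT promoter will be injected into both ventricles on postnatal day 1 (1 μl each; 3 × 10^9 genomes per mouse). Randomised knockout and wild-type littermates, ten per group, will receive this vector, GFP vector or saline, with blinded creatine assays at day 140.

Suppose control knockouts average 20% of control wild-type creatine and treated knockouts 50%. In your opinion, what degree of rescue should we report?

Let's draw a line with control knockouts at 20 and control wild types at 100. The deficit is 80 points, and treatment recovers 30 of them. Before dividing, we should ask whether anything else separates the groups.

One difference is that treated mice make a tagged human transporter, whereas wild types use their native mouse protein. A C-terminal HA tag could impair folding, surface delivery or uptake. But the rise from 20 to 50 indicates that the construct works, and a short terminal tag is often tolerated. Even if it cost some activity, the measured creatine would still be what this vector achieves. The tag would matter if we claimed the same figure for an untagged version, but it gives us no reason to adjust this result upwards.

We should also ask whether injection or AAV exposure changes the tissue we measure. Ventricular injury or GFP toxicity could shift the baseline, or alter the weight or protein used to normalise creatine. However, we have saline and GFP groups in both genotypes to reveal that, and the vector dose is modest. Explaining a 2.5-fold rise through normalisation would take a gross change in tissue composition. Even a five-point error in the knockout baseline would only move the estimated rescue to roughly 33–41%. With age-matched littermates and the same brain sampling, a shared proportional assay error cancels.

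So we should report that treatment corrected (50 − 20)/(100 − 20), or 37.5%, of the brain creatine deficit at day 140. Alongside that, we give the underlying levels: creatine rose from 20% to 50% of wild type, a 2.5-fold increase. This is partial biochemical rescue by the HA-tagged vector, averaged over the tissue sampled.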